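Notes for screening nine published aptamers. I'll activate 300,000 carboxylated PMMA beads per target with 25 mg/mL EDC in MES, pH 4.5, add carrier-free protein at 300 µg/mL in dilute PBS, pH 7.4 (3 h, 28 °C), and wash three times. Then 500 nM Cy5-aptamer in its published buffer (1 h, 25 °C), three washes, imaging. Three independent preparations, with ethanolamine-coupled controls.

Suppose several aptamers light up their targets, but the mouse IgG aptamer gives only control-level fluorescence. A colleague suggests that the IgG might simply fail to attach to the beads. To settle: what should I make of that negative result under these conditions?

Let's follow the IgG through the tube, starting with whether it sticks. EDC makes a short-lived ester, and moving to pH 7.4 frees more amines to react while hydrolysis competes. Phosphate costs some efficiency too, but it is dilute, and there is no carrier protein to take up sites. If we assume 10 µm beads, we have roughly 1 cm² of surface, which holds a few tenths of a microgram of IgG. Even 100 µL of our solution supplies 30 µg. IgG has dozens of lysines and also adsorbs to PMMA, so poor chemistry should still leave a coat. To get control-level signal, we would need almost no attachment in all three preparations while other proteins coupled successfully. That is unlikely.

Could we attach it but spoil the binding site? The acidic MES is meant for the beads, and IgG tolerates three hours at 28 °C in PBS. Leftover EDC could modify or crosslink it, so we should rinse quickly after activation. The surface will hide some sites, but attachment through scattered lysines gives many orientations, making complete masking improbable. Ethanolamine touches only the controls, where it caps the activated groups.

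Then we ask what the aptamer experiences. Its published buffer should support folding, and an hour at 500 nM should give substantial occupancy if its affinity is nanomolar. Cy5 could disturb a particular fold, and three washes could strip a rapidly dissociating binder. These limit how far we generalize, although nothing here points to either, and a useful staining reagent must survive them.

So we read this as a real failure of the Cy5-aptamer to bind this mouse IgG detectably under these conditions, with failed attachment an unlikely explanation. It doesn't show that the sequence cannot bind in any format. Staining the IgG and ethanolamine beads with fluorescent anti-mouse IgG would answer our colleague directly, and we should expect the IgG beads to be bright.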